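At a glance, I'd have said that the calcium chelator BAPTA-AM protects the compartments in which macrophages hold bacteria, since the damage marker galectin-8 stops appearing on them. In fact damage persists. The chelator prevents the marker's recruitment, which probably needs a local calcium leak.

My other reading concerns a dye that enters leaky bacteria and blocks DNA amplification, marking them as dead. With an enhancer added, resistant E. coli in ampicillin can look killed, possibly because stressed walls let dye through. Drug-free controls miss this.

In both, the treatment meddles with the means of detection.

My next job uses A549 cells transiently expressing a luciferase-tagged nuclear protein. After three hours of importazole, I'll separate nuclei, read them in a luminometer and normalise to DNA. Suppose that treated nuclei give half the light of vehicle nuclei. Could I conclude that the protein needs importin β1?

Again the signal passes through machinery exposed to the drug, so losing it has two possible meanings. Galectin-8 has to be recruited, the dye has to be excluded, and my fusion has to be made and maintained. If there's less of it, I'll overestimate the block or invent one. I needn't abandon my marker, though, because I can measure its abundance.

Halved light alone wouldn't settle it. Importazole can cut transiently expressed protein in HeLa within three hours, cytosol included. Other labs' results vary, so I can only suspect it in A549. I'll read both fractions, and give a non-nuclear fusion with the same luciferase and promoter both drug and vehicle. I'll also blot whole lysates of each, in case the control behaves differently. If cytosolic signal halves too, abundance could explain everything. Only a reproducibly steeper nuclear loss, absent from the control, would support import dependence.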